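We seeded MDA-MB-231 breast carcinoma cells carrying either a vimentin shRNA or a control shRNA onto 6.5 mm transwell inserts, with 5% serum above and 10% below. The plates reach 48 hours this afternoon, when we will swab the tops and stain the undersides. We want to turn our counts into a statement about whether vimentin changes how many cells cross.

Count the cells in each lower well along with those on the membrane. The reason follows from where a cell can end up.

Suppose T cells cross. Over two days with serum on both sides, a fraction f lets go and sinks. Staining then finds only U = T(1 − f), while D = Tf lie below. Losing vimentin may weaken anchoring and raise f, so T can grow while U stays flat. Adding the equations removes the unknown fraction and gives T = U + D.

To obtain D, lift the insert gently, pellet the lower medium, and count viable floating cells. Fix the floor with 70% ethanol, rinse twice gently with PBS, and count about eight random fields at 100×. Then calculate:

U = mean membrane count × 0.33 cm² / field area

D = mean floor count × 1.9 cm² / field area + floating cells

Without this scaling, the floor is underweighted about sixfold. Report U, D, and their sum for each shRNA. The derivation ignores division and death, so check viability and repeat with a nonlethal, division-blocking dose of mitomycin C.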